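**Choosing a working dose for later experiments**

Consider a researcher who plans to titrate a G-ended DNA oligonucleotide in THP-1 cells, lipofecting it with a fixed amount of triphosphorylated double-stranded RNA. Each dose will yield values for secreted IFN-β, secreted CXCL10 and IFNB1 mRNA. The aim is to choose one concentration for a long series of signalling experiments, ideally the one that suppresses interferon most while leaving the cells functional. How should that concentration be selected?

The upper limit of a working dose must come from direct measurements of cell condition. It is tempting to accept every dose that preserves CXCL10, but in this system CXCL10 secretion can remain normal as viability declines and translation shuts down globally. The oligonucleotide imDNA does this, by an unknown mechanism. Interferon then falls despite the presence of its mRNA, and later experiments would be built on damaged cells.

Begin by measuring viability at each dose, for example by MTT at 20 hours. Plot interferon protein and mRNA together. Wherever protein declines without mRNA, treat parallel cultures at 6 hours with 1 µg/ml puromycin for 10 minutes. Immunoblot for puromycin and divide each lane's signal by its total protein stain. Compare the result with untreated cells and with cells given RNA plus a dose-matched T-ended control, using cycloheximide to demonstrate shutdown.

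Exclude doses that reduce viability or incorporation, whatever their CXCL10 value. Choose the most suppressive dose that remains. If none of those suppresses interferon, conclude that the titration offers no usable dose for specific inhibition.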